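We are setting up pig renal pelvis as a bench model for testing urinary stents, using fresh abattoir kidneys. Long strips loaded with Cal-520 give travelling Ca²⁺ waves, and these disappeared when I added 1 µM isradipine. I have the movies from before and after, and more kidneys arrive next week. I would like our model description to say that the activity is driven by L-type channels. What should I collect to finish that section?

For now, describe the waves as "isradipine-sensitive". Isradipine also inhibits T-type channels at low micromolar concentrations, so repeating your experiment would leave its target uncertain. In mice, pelvic waves can vanish in 1 µM isradipine yet keep their frequency and spread in 1 µM nicardipine. Simply switching drugs would not settle it either, because the relatively resistant L-type channel Cav1.3 might keep working. These explanations are tentative even in mice, so find out how pig tissue behaves.

1. Spend next week's tissue on four matched arms: isradipine, nicardipine, the T-type blocker TTA-A2, and vehicle timed identically. This comparison matters most. Use three pigs initially, then plan numbers from their variability.
2. Film a baseline, followed by 1 nM, 10 nM, 100 nM, 1 µM and 10 µM. Allow ten minutes at each before filming for five.
3. Keep track of strip orientation, and quantify frequency and amplitude at the kidney and ureter ends separately.
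4. Make a lengthwise space-time map. Divide each wave's distance by the longest in that movie and multiply by 100. Retain waves that die early, and average by pig.
5. Measure movement too, including in your existing movies. A strip without visible waves may still contract.

Your proposed sentence gains support if both dihydropyridines suppress activity at submicromolar concentrations. Should nicardipine fail, keep the narrower description and list block of Cav1.3, T-type channels, or both as possibilities. A TTA-A2 effect would implicate T-type channels, though it would not prove that isradipine acted through them.

You can check an apparently ineffective dihydropyridine against 60 mM KCl. However, depolarised channels are easier to block, so passing that check does not make surviving waves L-type independent. Leave subtypes and target cells unassigned, since these recordings cannot resolve them.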